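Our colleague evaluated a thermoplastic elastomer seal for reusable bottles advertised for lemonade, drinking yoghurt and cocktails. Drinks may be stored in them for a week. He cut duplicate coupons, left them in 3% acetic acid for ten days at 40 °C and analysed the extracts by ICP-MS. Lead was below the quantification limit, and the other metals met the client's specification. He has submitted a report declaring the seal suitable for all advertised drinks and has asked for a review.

Test the seal in 50% ethanol as well as 3% acetic acid, and base the verdict for each metal on the higher value. The report assumes that acid is the most demanding liquid, which is unreliable for elastomers. Some formulations release over a hundred times as much lead into ethanol, enough to turn an apparently clean seal into a failing one. Nickel can also appear where acid showed none. Keep the acid, because it generally draws out more zinc and aluminium, and sometimes more lead.

The revised work should run as follows.

1. Cut separate replicate coupons for each liquid, and include the cut edges in their area. Water and 10% ethanol can be omitted, as they usually extract less.
2. Immerse the coupons in polypropylene tubes at 2 mL per cm². Take blanks of both liquids through incubation and preparation, and calculate a quantification limit for each.
3. Incubate for ten days at 40 °C. A 24-hour test serves only for contact of a day or less, and lead may show up late.
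4. Blot and weigh the coupons at the start, on day one and on day ten. A large gain that then recedes suggests degradation, although a steady weight does not show that metals stayed put.
5. Add ruthenium to the recovered liquids as an internal standard, and dilute tenfold with 3.5% nitric acid. Drive off ethanol by sonicating for 90 minutes at 70 °C, make up the volume and measure by ICP-MS, using the ruthenium to correct dilution errors.
6. Set each metal's larger result against the specification, repeating any close call. To estimate the level in a bottle, multiply by the bottle's seal-area-to-volume ratio and divide by 0.5 cm²/mL.

For now, the report can support lemonade and should list yoghurt and cocktails as untested. Ethanol's fidelity as a dairy substitute is uncertain, so verify any costly failure in the drink concerned.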